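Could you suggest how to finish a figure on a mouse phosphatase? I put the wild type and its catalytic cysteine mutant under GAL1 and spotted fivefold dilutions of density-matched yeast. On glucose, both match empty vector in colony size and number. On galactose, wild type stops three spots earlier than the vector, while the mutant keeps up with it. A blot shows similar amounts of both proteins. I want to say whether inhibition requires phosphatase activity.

Build the figure around galactose, with glucose as the usual control. That layout misleads when an enzyme is so potent that leaky expression inhibits cells on glucose and an induced mutant's leftover activity stops growth too. Your wild type grows normally on glucose and your mutant tolerates induction, so neither concern applies.

Show both plates with the blot, and confirm the pattern in independent transformants. Report the three-step shift as roughly 5^3, or 125-fold, and conclude that the inhibition depends on phosphatase activity.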